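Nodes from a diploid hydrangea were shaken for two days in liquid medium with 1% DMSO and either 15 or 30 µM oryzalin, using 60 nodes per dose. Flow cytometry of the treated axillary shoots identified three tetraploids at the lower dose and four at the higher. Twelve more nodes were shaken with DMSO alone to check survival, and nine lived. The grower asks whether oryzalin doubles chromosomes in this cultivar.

Question 1. Most people would divide seven by 120 and credit oryzalin with about 6% doubling. What does that overlook?

Answer. It assumes that diploid axillary buds never double otherwise. Shaking in solvent-containing medium can produce tetraploids and mixoploids, possibly at a similar rate. How widely this happens is uncertain, so it needs measuring in this cultivar.

Question 2. Would finding that all nine surviving controls are diploid settle it?

Answer. No. They should be screened, but zero among n gives a 95% upper limit of roughly 3/n, here about a third. Ruling out 5% requires around 60 shoots.

Question 3. What would settle it?

Answer. Check the stock for mixoploidy, then run a wider dose range beside a full-sized, identically handled DMSO control. Measure ploidy in one shoot per survivor throughout. Subtract control yield from treated yield, per starting node and per survivor, with confidence intervals and Fisher's exact test. A clear excess supports a drug effect. Until then, the grower cannot say that oryzalin either worked or failed.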